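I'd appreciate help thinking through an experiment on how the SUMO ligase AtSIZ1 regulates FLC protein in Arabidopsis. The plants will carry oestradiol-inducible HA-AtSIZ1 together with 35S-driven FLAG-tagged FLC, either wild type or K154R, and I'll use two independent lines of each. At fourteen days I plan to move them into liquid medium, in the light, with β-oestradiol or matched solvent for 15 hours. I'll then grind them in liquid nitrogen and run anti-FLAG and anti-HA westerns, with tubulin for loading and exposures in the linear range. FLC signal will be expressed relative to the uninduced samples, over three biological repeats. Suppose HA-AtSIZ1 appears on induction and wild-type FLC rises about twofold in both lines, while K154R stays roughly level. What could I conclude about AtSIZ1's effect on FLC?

The inducer is the first component that might do more than intended. If oestradiol, or the transcription factor it activates, increased output from the 35S transgene, FLC would rise without becoming more stable. However, oestradiol has little general effect on Arabidopsis at normal inducing doses, and the usual XVE activator targets LexA operators that are absent from 35S. K154R also has the same promoter and nearly the same transcript, so a twofold transcriptional effect should lift it too. An effect confined to both wild-type lines and absent from both mutant lines is unlikely to arise this way.

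The solvent, submersion and 15 hours of light could each alter protein turnover, and submersion stress could alter sumoylation. The uninduced seedlings experience all of them, however, so they define the conditions of the result without explaining the difference. The FLAG tag, which carries lysines of its own, is likewise common to both proteins.

Extraction deserves a thought because FLC is a nuclear, DNA-binding protein, whereas tubulin reports mainly on cytoplasmic recovery. Altered solubility could mimic altered abundance, but only if at least half the FLC were being left behind in uninduced samples and induction selectively released it. That is improbable with ordinary denaturing extraction of the frozen powder.

The supported conclusion is that inducing AtSIZ1 raises FLC protein about twofold in a manner that depends on lysine 154, most likely by stabilising it after translation. Transgene RT-qPCR and a cycloheximide chase would confirm this and put a number on the half-life. The result would not by itself show that AtSIZ1 acts by sumoylating K154, since that residue could also matter for ubiquitination or binding, and the effect on native FLC at normal expression levels would remain to be tested.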